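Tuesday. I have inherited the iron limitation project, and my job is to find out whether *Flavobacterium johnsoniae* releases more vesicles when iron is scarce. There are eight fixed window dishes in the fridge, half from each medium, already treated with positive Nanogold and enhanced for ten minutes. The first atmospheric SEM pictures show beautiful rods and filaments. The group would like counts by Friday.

Beautiful rods don't prove I can see vesicles, which probably carry too little gold. I need metal in the lipid before counting.

In the hood, I'll rinse with cacodylate/calcium buffer, then use buffered 2% osmium tetroxide plus 1.5% potassium ferricyanide for 20 minutes, filtered 1% thiocarbohydrazide for 20, and 2% aqueous osmium for 30. Next come 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for two minutes. Water washes follow every stain.

I'll image under glucose tomorrow, believing low counts only if identically stained purified vesicles show up.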